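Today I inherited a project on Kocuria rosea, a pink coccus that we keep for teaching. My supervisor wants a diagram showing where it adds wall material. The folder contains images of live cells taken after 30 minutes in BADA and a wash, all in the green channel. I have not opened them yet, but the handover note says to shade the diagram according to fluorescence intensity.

Shading by intensity assumes that the probe enters every growing region. That fails in live Deinococcus radiodurans, where this pulse marks the periphery and leaves growing septa essentially blank. I cannot assume either pattern for Kocuria, so I will repeat the labeling with Nile Red and inspect each membrane partition for green signal. If partitions lack it, I can use that contrast. I will wash, allow one doubling, and compare labeled and unlabeled lengths of the original wall at matching stages. As long as the dye remains in place, whichever region lengthens has grown.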